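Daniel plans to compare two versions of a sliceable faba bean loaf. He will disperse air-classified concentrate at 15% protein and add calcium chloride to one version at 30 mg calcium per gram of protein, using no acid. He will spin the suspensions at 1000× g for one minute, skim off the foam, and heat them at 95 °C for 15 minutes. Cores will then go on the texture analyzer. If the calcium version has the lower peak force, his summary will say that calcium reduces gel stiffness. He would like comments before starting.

Daniel's numbers will come from pushing each core far beyond a slight deformation. At that point, any voids concentrate stress and influence the peak force, or hardness. Heat-set faba gels contain visible bubbles even after the spin and skim he proposes, and the voids are larger at his calcium dose than with no additive. The storage modulus, G′, is taken on a gel that is hardly deformed at all.

The two measures part company in this system. Calcium chloride lowers hardness, while G′ shows no clear change. He can expect the lower peak force, but it will not support his sentence about stiffness. The most important revision is to add a G′ measurement, as follows.

1. Draw replicate portions of both versions from one batch, with enough for compression, rheometry and cutting.
2. Spin, skim, heat and cool every portion in the same way.
3. Compress equally sized cores at fixed settings and record hardness.
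4. Use a strain sweep on spare gel to locate the linear range for each version. Then measure G′ on fresh specimens within that range at one frequency, such as 1 rad/s.
5. Cut across each loaf and photograph the face beside a ruler.
6. Set the two comparisons side by side with their replicate variation. If hardness is down and G′ is level or up, hardness is not reflecting small-strain stiffness.

The photographs may tempt him to blame air and disregard the softening. Air held in the suspension before heating is a possible cause, but calcium and the pH drop it brings could instead create a coarse, brittle network. Either could leave G′ similar, so the lower hardness should stay in the report as a real result.

I recommend proceeding with these additions. If the expected pattern appears, his summary should read, "Calcium lowered compression hardness without a clear change in small-strain stiffness."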